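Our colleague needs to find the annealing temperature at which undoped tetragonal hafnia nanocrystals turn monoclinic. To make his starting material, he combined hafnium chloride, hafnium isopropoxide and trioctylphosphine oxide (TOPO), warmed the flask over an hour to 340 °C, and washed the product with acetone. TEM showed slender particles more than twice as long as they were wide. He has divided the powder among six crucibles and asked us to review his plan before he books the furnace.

A quick furnace series would credit annealing with a monoclinic phase that was probably there from the start. Slow warming in TOPO gives monoclinic rods, and his aspect ratio above 2 points that way. The likely cause is nucleation during warm-up, which stopping at 340 °C does nothing to avoid.

He should take a diffraction pattern of the unannealed powder and prepare a new batch. This time the flask should hold only 10 g of degassed TOPO under argon until it reaches 340 °C. The precursors, 2 mmol of each blended in a glovebox, then go in as a single dry portion against flowing argon, with strong stirring. The sudden vapors call for a shield and hood. He could also add at 390 °C, which yields somewhat finer particles that are still tetragonal. After an initial hold of two hours, he can cool to about 80 °C and wash as before.

Annealing should begin only once diffraction supports a tetragonal starting phase. Any TEM should use a low dose, because the beam itself can cause the transformation he wants to measure.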